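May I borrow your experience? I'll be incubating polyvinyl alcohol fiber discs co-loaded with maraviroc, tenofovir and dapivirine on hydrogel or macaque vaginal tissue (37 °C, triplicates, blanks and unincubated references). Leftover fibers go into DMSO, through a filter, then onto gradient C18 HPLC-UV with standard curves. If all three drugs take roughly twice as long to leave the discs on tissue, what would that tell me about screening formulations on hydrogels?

Let's start with what we measure, which is the drug left in each disc relative to an unincubated reference. Could overlapping peaks make three drugs appear to behave alike? We would need substantial co-elution, and these compounds are far apart in polarity. On a C18 gradient, tenofovir comes off early, maraviroc later and dapivirine typically last. Our standards would reveal overlap, and our blanks would show interfering material, so that explanation is unlikely.

Next we can ask whether we recover wet discs equally well from both surfaces. Polyvinyl alcohol turns to gel, and anything we fail to lift counts as released. To create a twofold difference, though, we would have to collect only 25% of the dose from the hydrogel when 50% really remained. Leaving half the residue behind should be noticeable, so this mostly threatens the last points, when little disc survives.

That leaves a simple physical reading. When drugs with such different solubilities slow by the same factor, they probably share a limiting step, namely wetting and dissolution of the polymer. A hydrogel can plausibly supply water faster than a mucosal surface.

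We would therefore conclude that the hydrogel reproduces the relative behaviour of the three drugs while running about twice as fast as tissue. That makes it a reasonable first screen for these discs, with release times roughly doubled to estimate those on explants. We would still confirm the leading formulations on tissue, since one formulation doesn't establish the factor or ranking for other polymers, and we have measured departure from the disc rather than tissue uptake.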